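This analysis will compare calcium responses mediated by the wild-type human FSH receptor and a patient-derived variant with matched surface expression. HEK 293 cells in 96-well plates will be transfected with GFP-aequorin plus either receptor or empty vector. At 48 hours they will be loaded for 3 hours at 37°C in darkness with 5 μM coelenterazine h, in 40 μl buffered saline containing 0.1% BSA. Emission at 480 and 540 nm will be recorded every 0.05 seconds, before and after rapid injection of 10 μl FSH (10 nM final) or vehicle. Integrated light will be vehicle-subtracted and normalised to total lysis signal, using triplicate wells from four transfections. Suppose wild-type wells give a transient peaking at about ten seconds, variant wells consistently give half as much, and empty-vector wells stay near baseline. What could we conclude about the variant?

Aequorin emits light when it binds calcium, passing much of the energy to the attached GFP, so integrated emission reports the calcium response. Dividing by total lysis signal corrects for differences in cell number, reporter expression and coelenterazine loading.

Injecting 10 μl into 40 μl could disturb the cells or the optics and produce a flash, so we will consider whether that could account for the transient. Vehicle wells receive the same volume at the same speed, and their signal is subtracted. Empty-vector wells receive both the injection and FSH, yet stay near baseline. An optical disturbance would also appear at the moment of injection, whereas a peak at about ten seconds fits receptor signalling. Finally, wild-type and variant wells are injected identically, so injection offers no explanation for a consistent twofold difference. The transient can be read as a receptor-dependent response to FSH.

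Because surface expression is matched, the smaller response cannot be attributed to fewer receptors reaching the membrane. We will average the triplicates within each transfection and report the variant-to-wild-type ratio with its confidence interval, treating the four transfections as the independent replicates.

The ratio will be described in terms of normalised light, since aequorin emission rises steeply with calcium and half the light does not mean half the calcium concentration. The result also applies to the dose tested. A concentration–response curve would be needed if we later wished to separate reduced sensitivity to FSH from a lower maximal response.

We would conclude that **the variant has a partial loss of function in FSH-stimulated calcium signalling**. It reaches the surface and still responds, but at 10 nM FSH it produces about half the wild-type aequorin signal in these cells.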